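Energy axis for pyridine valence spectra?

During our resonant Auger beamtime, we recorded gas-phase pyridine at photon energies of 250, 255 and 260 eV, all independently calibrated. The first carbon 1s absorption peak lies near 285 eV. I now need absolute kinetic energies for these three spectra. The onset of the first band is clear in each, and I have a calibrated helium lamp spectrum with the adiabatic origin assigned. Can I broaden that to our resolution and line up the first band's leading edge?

Best answer: Yes, that will work for these three spectra.

Leading edges become unreliable when the photon energy sits on a core absorption resonance. The nuclei then move in the core-excited state before it decays, which redistributes vibrational intensity and can hide the origin. In that case, you would calibrate on whichever valence band best kept its direct photoionisation shape.

Your highest photon energy, however, is about 25 eV below the first carbon resonance, and the nitrogen edge is much higher still. You are measuring direct photoionisation, with no intermediate core-excited state to reshape the band, so there is no reason to search for another reference.

Broaden the lamp spectrum to match each measurement, align the first band, and read off the measured kinetic energy at which the assigned origin falls. Call that KE_ref, and take the adiabatic ionisation energy as BE_ref. Calculate Δ = (hν − BE_ref) − KE_ref and add it to that spectrum's whole kinetic energy axis. Your uncertainty should cover the photon energy, the reference value and the alignment.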